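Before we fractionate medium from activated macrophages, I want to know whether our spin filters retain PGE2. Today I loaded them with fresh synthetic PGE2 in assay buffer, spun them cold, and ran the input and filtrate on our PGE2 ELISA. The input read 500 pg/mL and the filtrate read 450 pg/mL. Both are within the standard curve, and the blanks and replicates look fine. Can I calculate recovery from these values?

Yes. Divide filtrate by input to get 450/500, or 90% by concentration, and multiply by the filtrate-to-input volume ratio for recovery by mass.

A PGE2 ELISA can overread when activated cells release related cyclooxygenase products, probably because the antibody binds those too. Your tubes contain only synthetic PGE2 in buffer, so that cause is absent and the readings stand.

Not every lab finds that bias. If you later need absolute concentrations in macrophage medium, check paired aliquots by isotope-dilution liquid chromatography with tandem mass spectrometry. Today's filter test needs no additional assay.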